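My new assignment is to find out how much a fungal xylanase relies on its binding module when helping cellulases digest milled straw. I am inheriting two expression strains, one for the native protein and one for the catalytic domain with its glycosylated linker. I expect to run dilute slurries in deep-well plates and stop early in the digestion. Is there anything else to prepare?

I need a third strain, in the same host, making the catalytic domain alone. A dangling linker can push the dose for doubling glucose up roughly fourfold, likely by holding the enzyme on the wrong parts of the straw, and I'd be counting that as module benefit. Since experience differs between labs, my first plates will compare all three on our straw, with replicated molar dose series. Should the short forms need equal doses within error, I'll continue with either. Should they differ, I'll keep both and report each against the native protein.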